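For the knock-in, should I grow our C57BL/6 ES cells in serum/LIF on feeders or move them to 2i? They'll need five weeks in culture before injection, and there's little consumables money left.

I'd keep them in serum/LIF on feeders, assuming that's how the line was grown when it last went germline and you already have the materials. Switching adds cost and an adaptation step, and prolonged MEK inhibition in 2i can erode imprints and compromise chromosome stability and developmental potential. Five weeks is long enough for that to matter.

Use high-glucose or KnockOut DMEM with 15% ES-tested serum, 2 mM glutamine, nonessential amino acids, 0.1 mM 2-mercaptoethanol and 1,000 U/mL LIF. Feed daily and split about 1:5 every two to three days onto inactivated MEFs, before colonies touch. Set aside one serum lot for the whole job, and make sure the feeders used during selection resist your drug.

B6 cells do differentiate more readily in serum than 129 cells. If colonies flatten despite fresh LIF and good feeders, try adding 3 µM CHIR99021 and a reduced dose of PD0325901, around 0.2 to 0.3 µM, to one well first. Full 2i/LIF, with 1 µM PD0325901, is the better choice if the line was derived and proven in it. It is also worth considering if you have no reliable serum, since batch testing would cost more than the inhibitors.

The best saving is less time in culture. Start from an early vial, freeze a replica plate while you genotype, and expand only the correctly targeted clones. Spend what's left on a mycoplasma test and chromosome counts, looking for 40 chromosomes in at least 70 to 80% of spreads. Inject two or three independent clones, passaged once or twice after thawing, and preplate for about 30 minutes on the day to remove feeders.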